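A native gel is meant to tell us how many strands make up a folded DNA. Slow bands, we assume, contain several. But some single guanine-rich strands fold with loops that slow them just as much, and we overcount.

Chromatography plates set a similar trap. A spot from a Trichoderma fungus runs level with the plant hormone auxin, yet staining can give it a different colour, exposing another metabolite. Either way, position has been mistaken for identity.

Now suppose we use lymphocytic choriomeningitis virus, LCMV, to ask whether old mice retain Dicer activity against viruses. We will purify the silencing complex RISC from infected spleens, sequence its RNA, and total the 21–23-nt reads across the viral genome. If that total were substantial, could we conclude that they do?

Length is our position on the plate, and unrelated molecules sharing a position get counted together. Here siRNA is the auxin, and the other metabolite is a family of viral 5′-end fragments with a non-templated G. They peak at 20 nt, extend into our window, persist through RISC purification, and appear largely Dicer-independent. We could be crediting Dicer with RNA it never cut.

Our stain is the extra G. Reveal it by allowing up to three soft-clipped bases in alignment, counted in the length, and total those terminal reads separately. Don't mask the termini, where likely siRNAs also gather. Then look for a 22-nt peak on both strands among the remainder. Without one, report only candidate siRNA-sized reads.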